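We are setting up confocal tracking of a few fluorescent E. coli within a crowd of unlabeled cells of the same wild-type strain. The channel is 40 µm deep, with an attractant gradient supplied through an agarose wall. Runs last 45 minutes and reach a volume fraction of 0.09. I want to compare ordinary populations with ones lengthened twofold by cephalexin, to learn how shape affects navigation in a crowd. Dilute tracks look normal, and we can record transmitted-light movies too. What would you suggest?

Begin by finding out whether the drug also makes your cells stick. Cephalexin elongation can greatly enhance autoaggregation by Antigen 43, the product of flu. A fluorescent cell caught in an unlabeled clump could simply look like a poor navigator. Dilute tracks will miss this, and normalizing to them will not correct it, because sticking requires encounters.

1. Keep treated and untreated suspensions at 0.09 for 45 minutes, then inspect the whole population in transmitted light or compare settling.

2. If both remain dispersed, continue with your strain. If Antigen 43 drives clumping, use Δflu at both lengths, for labeled and unlabeled cells alike. Clumps that persist may involve another adhesin.

3. Establish that the untreated deletion behaves like its parent in collective motion and chemotaxis. Then establish that it swims normally and stays dispersed after elongation. Everything below depends on these checks.

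4. Run matched volume fractions from roughly 0.0005 upward, ideally at several depths. Measure density where you track, and verify the gradient with dye.

5. Derive velocity fields from the transmitted-light movies. From their Fourier transform ṽ(q), form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the field area. The dense-sample peak q* gives a vortex size of π/q*, and the rise in E(q*) above its dilute level gives collective amplitude.

6. Measure swimming speed v₀ at each density. Divide the mean drift of all labeled cells by their motile fraction and by v₀², then express this relative to that condition's dilute result.

7. Graph that ratio against collective amplitude. Overlapping curves would suggest that length acts on the crowding response through flow.

At your depth, dispersed long cells may swirl less and retain more chemotaxis. How much clumping would distort that comparison is unknown, so rerun any aggregated samples in the validated strain instead of attempting a numerical correction.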